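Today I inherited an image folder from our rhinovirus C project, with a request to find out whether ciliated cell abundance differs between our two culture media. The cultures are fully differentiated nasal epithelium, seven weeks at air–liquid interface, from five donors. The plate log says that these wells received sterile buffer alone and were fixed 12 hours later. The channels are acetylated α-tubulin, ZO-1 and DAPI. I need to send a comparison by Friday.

My first thought is whether I can trust the tufts. Twelve hours of rhinovirus C infection can leave a ciliated cell with dispersed tubulin but a FOXJ1-positive nucleus, and a tuft count then misses it. Results on that are mixed between labs, so with infected wells I would stain for FOXJ1 and check the mismatch against mocks myself.

These wells only received buffer, though. There was no infection to disturb the tubulin, and the cultures are mature. Tufts are a reasonable measure, and the existing channels are enough.

I will hide the medium labels, sample fields the same way in every well, and set one tubulin threshold for the batch. ZO-1 will give me the outlines of the surface cells. For each well, I will divide the outlines containing an apical tuft by all outlines counted. Then I will average wells within each donor and medium, and take the difference between media for each donor. Those five paired differences will go into Friday's comparison, with no restaining.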